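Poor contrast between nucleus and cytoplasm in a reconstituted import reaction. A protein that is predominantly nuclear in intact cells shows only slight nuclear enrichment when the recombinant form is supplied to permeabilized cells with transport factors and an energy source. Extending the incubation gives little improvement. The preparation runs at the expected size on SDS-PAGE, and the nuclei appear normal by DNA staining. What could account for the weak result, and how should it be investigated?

My first suspicion is that the reaction lacks the right receptor or a partner the protein needs. Importin alpha/beta will not carry every cargo, and some need a particular alpha isoform, transportin or another importin. Next, the recombinant protein may have a poorly accessible import signal because of aggregation, tag placement or a missing modification, none of which SDS-PAGE excludes. The nuclei may also be leaky, which DNA staining will not reveal, or the Ran and energy system may be weak. Finally, the protein may normally accumulate by binding nuclear partners that are lost on permeabilization.

The quickest way to separate these is to run a known cargo, such as GST-GFP-NLS with importin alpha/beta, alongside yours, and test exclusion of fluorescent 70 kDa dextran. If dextran enters the nuclei, titrate the digitonin down. If the nuclei are intact but the control imports poorly, replace the energy mix and check the factors. Reasonable starting concentrations are 0.5 to 1 µM each of cargo and receptors, 2 to 4 µM RanGDP and 0.5 to 1 µM NTF2, with GTP and an ATP-regenerating system, for 20 to 30 minutes at 30°C.

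If the control works, try your protein with HeLa cytosol or reticulocyte lysate. Rescue points to a missing factor or modification, and you can then test receptors individually. Without rescue, check the protein by gel filtration and use the non-aggregated peak, then consider moving the tag or expressing it in insect or mammalian cells.

Look at nuclear and cytoplasmic intensities separately, too, because cargo sticking to cytoplasmic structures can hide good import. For that, spin the cargo just before use, lower its concentration and try 0.01% Triton X-100 in the transport mix, or 1% BSA (10 mg/mL) as a fallback. This trace of Triton can suppress sticking while leaving nuclei intact for an hour at room temperature, but dilute it accurately because higher doses open the envelope. It may not suit other cells, cargoes or warmer incubations equally well, so check that background falls and that nuclei still exclude the dextran at the end of the reaction. If they leak, reduce the Triton or use BSA.

Compare the enrichment with reactions lacking energy or containing wheat germ agglutinin. If neither reduces it, diffusion and binding are more likely, particularly below about 40 kDa. The fallback is to test in intact cells whether the protein can carry a large fusion partner into the nucleus.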